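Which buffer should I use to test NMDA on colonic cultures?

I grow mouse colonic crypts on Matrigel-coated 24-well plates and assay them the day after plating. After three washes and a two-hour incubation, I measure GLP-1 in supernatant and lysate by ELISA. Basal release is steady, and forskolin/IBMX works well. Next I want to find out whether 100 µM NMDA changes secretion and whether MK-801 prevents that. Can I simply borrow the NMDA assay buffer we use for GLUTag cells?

Best answer: Check whether that buffer omits Mg²⁺ to unblock the receptor. If so, established crypts can detach rapidly in it, even though it contains calcium and GLUTag cells tolerate it. Integrins probably need the Mg²⁺ to grip the coating.

1. Keep Mg²⁺ in every wash and, by default, during stimulation. Use, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. Add 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

2. Before using less, take spare wells through the entire procedure with stimulation at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Count crypts in the same fields before and afterwards, and measure LDH leakage, basal release and the forskolin/IBMX response. Pick the lowest concentration that behaves like 1.2 mM. Evidence for the detachment is anecdotal and no safe threshold is known, so your own pilot matters.

3. Interpret negatives cautiously. Going by neuronal estimates at −60 mV, only about 7% of channels are unblocked at 1.2 mM, and 22% at 0.3 mM.

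4. If no reduction is tolerated, try modest KCl depolarization with KCl-matched controls, since it stimulates release itself. This workaround needs validating. You could also use GLUTag cells without Mg²⁺ after confirming receptor subunit and GLP-1 expression.

5. Test MK-801 alone and with NMDA plus glycine. Release could rise or fall, and the effect may depend on glycine, so pilot 10 and 300 µM. GluN1 knockdown offers a specificity check.

6. Inspect attachment on every run and spin the supernatants to remove floating cells. Percentage secretion is 100 × supernatant / (supernatant + lysate), using hormone amounts, so losing half the lysate makes 5% look like 9.5%. Distrust any increase that comes with missing crypts or less total GLP-1.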